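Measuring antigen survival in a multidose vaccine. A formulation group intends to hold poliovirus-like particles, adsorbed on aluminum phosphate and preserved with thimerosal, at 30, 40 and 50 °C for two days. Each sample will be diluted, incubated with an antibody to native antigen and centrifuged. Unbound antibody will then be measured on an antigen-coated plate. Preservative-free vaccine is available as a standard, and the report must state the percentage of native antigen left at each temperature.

Borrowing a standard's curve parameters assumes that the samples share its shape. For type 1 and type 3 particles on this adjuvant, 0.005% thimerosal lowers the upper plateau and changes the slope without any heating. Low optical density (OD) is interpreted as plentiful antigen, so the available standard could exaggerate survival. Proceed as follows.

1. Prepare antigen-free placebo and unstressed vaccine at 100% and 50% of nominal antigen, each with and without full-strength thimerosal. Run their dilutions with antibody on one plate.

2. Compare plateaus and slopes, and calculate recovery against both preserved and unpreserved references. Retain the common standard if placebo is unaffected and the curves coincide. Reduced placebo signal shows interference, while changes confined to antigen-containing wells require an investigation of sample damage.

3. Where there is interference, first try unstressed vaccine of identical formulation, held at 4 °C and diluted alongside the samples. Fit OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration.

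4. Fit the samples with top, bottom and slope fixed. Percent remaining equals 100 × reference EC50/sample EC50.

5. Require 80–120% recovery, meaning 40–60% for the half-strength sample, and a relative standard deviation of at most 20%. On failure, attempt to remove thimerosal or equalize it across wells.

6. Include an unpreserved arm with its own reference in the same run. The preserved reference conceals its own prior damage, and the gap between references measures that damage only after interference is removed.

Given a lowered placebo, the report can safely say that thimerosal interferes with the assay. Asserting that it attacks the coating antigen would go too far, since the antibody is another candidate, as would declaring the particles unharmed at 4 °C. Once recovery passes, report each result as antigen remaining relative to refrigerated vaccine of the same formulation.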